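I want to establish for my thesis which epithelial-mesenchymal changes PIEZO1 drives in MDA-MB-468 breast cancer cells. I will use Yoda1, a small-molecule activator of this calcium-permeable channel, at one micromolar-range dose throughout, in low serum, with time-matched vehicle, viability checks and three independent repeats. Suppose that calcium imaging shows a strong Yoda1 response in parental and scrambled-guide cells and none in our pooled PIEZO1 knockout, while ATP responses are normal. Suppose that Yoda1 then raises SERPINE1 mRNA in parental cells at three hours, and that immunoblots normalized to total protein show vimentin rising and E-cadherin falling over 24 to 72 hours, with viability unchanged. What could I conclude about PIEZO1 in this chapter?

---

The knockout shows that Yoda1's calcium signal requires PIEZO1, provided those cells can still respond at all. Can they? Normal ATP responses show that the indicator and calcium signalling work, and the scrambled guide controls for the editing procedure. A pool may contain unedited cells, but with no detectable response they must be few. I accept that link.

Could the marker changes come from low serum, dying cells or uneven loading? Time-matched vehicle shares the serum conditions, unchanged viability argues against selective killing, and total protein normalization avoids a housekeeping protein that might shift with cell state. So Yoda1 would really be causing the changes.

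But does it cause them through PIEZO1? Here I notice that the knockout appears only in the calcium experiment, while SERPINE1, vimentin and E-cadherin are measured in parental cells. Calcium imaging reports one messenger over minutes. Yoda1 is a hydrophobic compound present at micromolar concentration for up to three days, and any action on another protein that leaves calcium untouched would be invisible in that assay. SERPINE1 responds to many stresses, and the other two markers have several upstream regulators. If Yoda1 opened PIEZO1 and separately altered one of those pathways, every result described would look the same. The answer could also differ between markers, so confirming one would not vouch for the others.

What would separate these explanations? A change driven through PIEZO1 should disappear or shrink in the knockout, whereas an independent one should persist. The necessary cells already exist.

As it stands, you could conclude that PIEZO1 mediates the acute calcium response and that Yoda1 produces EMT-like marker changes. I am sure that these data cannot assign those changes to PIEZO1, and I see a serious risk that at least one is independent of it. Findings on this are mixed, however: losing PIEZO1 often removes Yoda1's slow effects, but sometimes only partly reverses them. Before making that claim, measure all three markers in knockout and scrambled-guide cells, with Yoda1 and vehicle at the same time points, and credit PIEZO1 only with responses that the knockout removes or clearly reduces.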